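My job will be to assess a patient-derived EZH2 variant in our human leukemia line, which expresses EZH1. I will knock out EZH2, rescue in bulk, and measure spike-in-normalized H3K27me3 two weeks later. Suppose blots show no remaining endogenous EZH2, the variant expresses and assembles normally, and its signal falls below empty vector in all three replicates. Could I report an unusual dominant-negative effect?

Most people would ask about incomplete knockout, but the blots would dispose of that.

What bothers me is treating "nothing added" as "nothing happening". A comparator with its own activity lowers every relative score, and reverses the sign if it outdoes the sample. I remember that dextran, a supposedly passive tracer, inexplicably collects at the spindle in worm embryos, so dividing by it can wipe out a protein's true enrichment.

My empty-vector cells probably keep extra methylation because EZH1 takes over EZH2's partners. Any ordinary inactive variant that assembles could fall below them, as could a weakly active one. I would be claiming a special property without evidence.

EZH1 protein goes up with knockout and back down with rescue, catalytic or not, so I need a catalytically dead rescue to define 0%. I will include Y731F at matched expression, confirm its assembly, and check that EZH1 is similar in the rescued arms. The number I report will be 100 × (variant − dead)/(wild type − dead), with empty vector shown separately.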